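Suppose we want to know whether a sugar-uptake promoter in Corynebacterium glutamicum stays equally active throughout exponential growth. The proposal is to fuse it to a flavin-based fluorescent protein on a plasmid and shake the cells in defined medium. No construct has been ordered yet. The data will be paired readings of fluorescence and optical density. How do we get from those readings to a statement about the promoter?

Let c be reporter protein per unit biomass, and let f be the fraction that fluoresces. Fluorescence scales with f × c × biomass, and OD scales with biomass. Removing cellular background therefore gives

R = (fluorescence/OD of reporter cells) − (fluorescence/OD of nonexpressing cells) = kfc,

where k depends on the instrument and the protein's brightness. With synthesis rate s, growth rate μ and degradation rate d,

dc/dt = s − (μ + d)c.

The promoter acts through s, but translation, f and d can all depend on the reporter. One falling curve therefore cannot identify a weakening promoter. A second reporter helps because a promoter change should appear in both.

In E. coli with a strong plasmid T5 promoter in minimal medium, R falls for EcFbFP and PpFbFP but stays nearly constant for iLOV and YFP. That decline is not established in Corynebacterium, but iLOV is still the one to order.

Build a GFP counterpart with the same promoter, vector and host. Grow replicates of both with nonexpressing cells on one well-aerated plate, and compare R during exponential growth. If the trends match, use iLOV to describe the promoter. If they differ, measure mRNA.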